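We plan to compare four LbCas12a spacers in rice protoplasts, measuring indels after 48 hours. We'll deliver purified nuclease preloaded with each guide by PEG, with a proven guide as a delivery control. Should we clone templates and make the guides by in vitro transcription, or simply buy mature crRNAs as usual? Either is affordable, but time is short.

Failed uptake could masquerade as poor spacers, but your control will reveal that. Choosing the simplest format raises another question, since stripping away apparently redundant parts sometimes weakens a system unpredictably. In stable rice transformants, a compact Cas12a array can perform much worse than a dedicated Pol II cassette with ribozymes flanking every guide. Results vary between groups, so that needs checking when one builds a transgene, and it might seem to argue for elaborate templates here too.

Whatever its unknown cause, though, that is a difference between ways of making guides inside the plant. Your cells won't be making any. Each guide arrives finished and already bound to the nuclease, with no promoter to drive it and no array to be cut up.

Cloning would therefore cost you time without protecting against anything. Buy the mature crRNAs, load the protein as usual, and run the comparison.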